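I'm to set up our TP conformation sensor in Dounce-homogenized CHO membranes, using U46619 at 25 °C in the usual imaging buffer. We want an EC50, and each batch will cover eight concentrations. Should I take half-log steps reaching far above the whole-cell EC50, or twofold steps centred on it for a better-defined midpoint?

The narrow design trusts a number to survive a change of preparation. But affinity belongs to a protein together with its environment, and grinding up the environment can move it, however direct the readout.

In disrupted HEK293 cells, prostanoid receptors can lose affinity despite matched buffer. Nobody knows why, labs disagree, and for homogenized CHO cells it's only a suspicion. Still, my twofold series would end near 11 times the cellular EC50. After a 30-fold shift, I'd see barely a quarter of the response and might blame a poor batch.

I'll go wide, provisionally allowing for an EC50 10 to 30 times higher. My eight points will span 0.3 to 1,000 times the cellular value, if solubility allows. To find out whether there really is a shift, I'll run intact CHO cells that day and normalize only once both curves saturate.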